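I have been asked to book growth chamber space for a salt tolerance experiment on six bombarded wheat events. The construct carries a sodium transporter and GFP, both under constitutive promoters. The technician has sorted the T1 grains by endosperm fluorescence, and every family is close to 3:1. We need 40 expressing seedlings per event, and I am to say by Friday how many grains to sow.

The scores come from endosperm, but our experiment needs expression in seedlings. After bombardment, glowing endosperm can accompany a dark embryo, even with a constitutive promoter and a 3:1 ratio. I can pencil in losing a tenth, but some events lose everything, which extra sowing cannot fix. I will first germinate embryo halves from each event, tracking each grain, and find the fraction of positive endosperms giving fluorescent seedlings. Then I will drop events at zero, sow 40 divided by that fraction plus a germination margin, and select on the seedlings themselves.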